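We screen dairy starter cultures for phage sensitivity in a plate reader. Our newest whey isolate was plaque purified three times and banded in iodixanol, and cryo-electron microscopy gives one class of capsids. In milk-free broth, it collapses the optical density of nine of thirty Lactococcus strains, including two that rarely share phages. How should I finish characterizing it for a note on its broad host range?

The two strains that rarely share phages stand out, because each might be falling to a different virus in your tube. Optical density records lysis by anything present. Distinct phages can share a band and a capsid shape, and can even travel together through successive plaques. For now, say that the preparation lyses nine strains.

Treat particles from the screening batch with nuclease, extract their DNA and sequence deeply. Assemble all clean reads without a reference, then inspect every viral contig and the unmapped reads. One genome accounting for essentially all viral reads supports a single phage, within your detection limit. Separate complete genomes, each with terminase, portal and capsid genes, mean several.

In that case, design primers for each genome and test lysates from several new plaques. Grow, resequence and rescreen any with only one marker. If the markers never part, describe co-occurring phages.

Finally, confirm a rise in titer on each sensitive strain. For a mixture, add genome-specific quantitative PCR at inoculation and after lysis to learn which member multiplied.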